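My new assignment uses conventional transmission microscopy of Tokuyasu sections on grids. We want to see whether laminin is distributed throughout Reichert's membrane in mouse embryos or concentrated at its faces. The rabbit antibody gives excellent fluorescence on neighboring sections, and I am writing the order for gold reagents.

This is compact matrix, so gold anti-rabbit might barely label it however good the fluorescence looks, probably because the conjugate penetrates poorly. I will order unconjugated goat anti-rabbit IgG and gold anti-goat. After blocking with IgG-free BSA, I will apply primary, unconjugated bridge, and gold in turn, washing after each. The bridge may make buried primaries easier for gold to detect, and its extra 10–15 nm is small beside this membrane's thickness. Since the benefit is unproven for my target, I will compare counts with two-layer, no-primary and no-bridge grids.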